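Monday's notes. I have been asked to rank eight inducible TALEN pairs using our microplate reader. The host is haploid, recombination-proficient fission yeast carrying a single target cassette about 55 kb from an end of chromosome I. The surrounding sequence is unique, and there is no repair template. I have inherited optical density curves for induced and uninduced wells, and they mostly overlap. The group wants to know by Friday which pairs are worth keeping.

Overlapping curves mean poor cutting only if a break stops growth. This close to an end, the distal fragment may be dispensable. Degradation can then run inward, perhaps 20 kb, to a repeat that recombines with a copy in the same orientation relative to its telomere. The chromosome gains a new end and the target is gone, so nearly every cut cell could keep growing.

First, I will check for essential genes between cassette and telomere. If there are none, I will search inward as far as the first essential gene for repeats shared with chromosome ends, such as the DUF999 family. Unique sequence at the cut settles nothing.

Second, I will pilot active and inactive enzymes, measuring cutting during the first hours by quantitative PCR across the site, normalized to an uncut locus. Efficient cutting with normal growth and plating means I need another readout.

Third, and most important, I will move the cassette to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Once cutting there proves lethal, I will divide induced by uninduced colony-forming units and normalize to a no-site control. Lower survival means greater activity.

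If the cassette must stay, I will put a marker distal to it, induce without selecting for that marker, recover colonies on noninducing medium and replica-plate. I will rank by the fraction losing the marker above uninduced background, confirming loss by PCR because subtelomeric markers can be silenced. That ranking needs validation against directly measured cutting.

If several pairs saturate either readout, I will shorten or weaken induction, since a good enzyme can cut most sites within an hour.

Finally, rescue at this particular end is plausible but unproven. Before blaming weak cutting or target mutation, I will map several survivors by PCR over tens of kilobases inward and sequence the junctions.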